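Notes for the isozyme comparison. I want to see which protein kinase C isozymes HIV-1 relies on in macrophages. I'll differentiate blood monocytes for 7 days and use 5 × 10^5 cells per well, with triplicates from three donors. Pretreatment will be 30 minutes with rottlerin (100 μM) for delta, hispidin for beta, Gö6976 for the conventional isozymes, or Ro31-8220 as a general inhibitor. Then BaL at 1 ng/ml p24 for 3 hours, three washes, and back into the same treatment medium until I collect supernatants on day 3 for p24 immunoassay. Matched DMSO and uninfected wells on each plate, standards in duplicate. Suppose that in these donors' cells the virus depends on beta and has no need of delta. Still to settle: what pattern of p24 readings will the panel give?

Follow the p24 from the inoculum. Most leaves in the washes, and the remainder gives a small background. To rise above that, virus must enter, reverse transcribe and integrate, and the macrophage must then make and release new Gag. Those steps need a working cell, and your inhibitors are present throughout.

That matters most for rottlerin. It uncouples mitochondria at low micromolar concentrations, hits several other kinases and is a poor direct inhibitor of delta. At 100 μM for three days, it will very probably deplete ATP and kill or disable the macrophages. Little p24 will be made, whatever delta does. Neither DMSO nor uninfected wells will reveal this in a p24 assay.

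Carried-over inoculum could also narrow the differences, since day 3 is early at this dose, but a post-wash sample will show that baseline.

Expect high p24 with DMSO, reductions with hispidin, Gö6976 and Ro31-8220 because all inhibit beta, and near-background p24 with rottlerin, possibly the lowest of all. The panel will falsely suggest that delta is needed too. Measure ATP and cell survival for every treatment, and test delta and beta by knockdown, since lowering the rottlerin dose won't make it selective.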